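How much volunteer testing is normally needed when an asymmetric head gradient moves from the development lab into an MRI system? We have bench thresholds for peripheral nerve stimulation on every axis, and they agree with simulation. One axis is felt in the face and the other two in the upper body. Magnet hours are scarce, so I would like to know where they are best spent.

Spend them on the facial axis, typically left-right. Its threshold can fall far below bench and simulated values even when the others roughly agree, because older volunteers and shallow head placement inflate it most. Allow for roughly 20 mT/m per centimeter footward, though evidence beyond one coil is lacking.

Find first sensation at several rise times in 20–30 people representing your users, young adults included. Use the actual RF coil and verify depth on images. Repeat 2 and 4 cm outward to learn your slope, and base limits on the deepest working position.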